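Staining tumour cells from blood is meant to tell doctors whether a drug's target is present. But a stain for the inner tail of the protein DLL3 can be negative in someone who responds to a drug binding its outer part, possibly because splicing changes the tail. A test for one version can miss another.

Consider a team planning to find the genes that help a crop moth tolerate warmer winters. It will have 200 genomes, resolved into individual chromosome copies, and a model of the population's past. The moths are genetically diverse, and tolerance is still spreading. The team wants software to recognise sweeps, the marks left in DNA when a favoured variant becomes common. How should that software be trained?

Sweeps also come in versions, and software shown only one may not recognise another. Conventional training uses finished sweeps, in which everyone carries the variant. Those are the equivalent of the normal protein, while the moths' unfinished sweeps are the altered one.

In simulated mosquitoes, such software can mislabel most unfinished "hard" sweeps, those descending from a single copy of a variant. It seldom calls them "soft", meaning descended from several copies. It calls them "linked", or merely near a sweep, probably because the two patterns look alike. The team could thus pass over a gene at the very centre of the signal. Laboratories differ on this, and in moths it is only a suspicion.

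Whereas the pathologist needs a second antibody, the geneticist can broaden the same detector. Add unfinished hard and soft sweeps, each with its own linked category, letting variants reach 20–99% frequency. Simulate about 2,000 examples per category under the moths' history. Then try both versions on fresh simulations, checking that the broader one catches most unfinished hard sweeps and stays about as accurate on the original categories.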